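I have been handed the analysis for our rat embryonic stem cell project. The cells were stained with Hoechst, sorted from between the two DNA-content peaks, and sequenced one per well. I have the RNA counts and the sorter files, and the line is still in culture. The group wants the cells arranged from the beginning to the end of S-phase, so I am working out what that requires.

I cannot filter on Seurat's default labels, because G1 only means that both scores are negative. Most true S-phase mouse embryonic stem cells can be called G1, with the few S and G2/M calls marking early and late S. Rat cells may differ, so I will check against recorded DNA content and use that for a provisional order. Borrowed progression markers transfer poorly. To get our own, I need DNA and RNA from the same cells, so I can calculate each cell's replicated genome fraction and select genes whose expression follows it.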